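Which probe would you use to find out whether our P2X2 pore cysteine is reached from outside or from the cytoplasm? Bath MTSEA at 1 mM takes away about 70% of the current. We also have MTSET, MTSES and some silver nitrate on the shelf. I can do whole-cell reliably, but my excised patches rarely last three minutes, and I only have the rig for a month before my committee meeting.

I'd use MTSET, in whole-cell. It is permanently charged and essentially stays on the side you put it, whereas MTSEA crosses the membrane as the neutral amine, so your 70% could come from either side.

Apply freshly diluted 1 mM MTSET in the bath for a minute, both without ATP and during ATP pulses, since access may require opening. Inhibition that survives washout, and is absent in the background construct, indicates outside access. If nothing happens, follow with MTSEA on the same cell. If that no longer inhibits, MTSET reacted silently.

For the cytoplasmic side, put 1 mM MTSET in the pipette, made fresh for each cell, and follow brief ATP responses every two minutes from break-in. Interleave reagent-free cells to measure rundown, and fill the tip with plain solution so you don't spray the cell on approach.

Then repeat bath MTSEA with 10 to 20 mM fresh cysteine in the pipette, allowing five minutes for dialysis. Protection means MTSEA was acting through the cytoplasm, and this test works even if MTSET is too bulky to reach the site.

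Keep silver in reserve for a very narrow site, as it needs chloride-free solutions. I'd skip MTSES, because a cation pore may simply exclude it. Five or six cells per condition should fit into two or three weeks, with no excised patches.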